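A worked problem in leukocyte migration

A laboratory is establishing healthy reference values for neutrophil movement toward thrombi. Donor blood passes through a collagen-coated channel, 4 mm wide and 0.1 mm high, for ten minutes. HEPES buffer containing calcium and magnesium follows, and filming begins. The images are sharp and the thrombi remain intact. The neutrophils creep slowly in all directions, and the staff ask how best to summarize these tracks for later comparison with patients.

These tracks cannot serve as a healthy reference, because removing blood slows neutrophils and takes away their upstream preference. Intact thrombi and divalent cations are insufficient. The cells probably follow attractants shed by thrombi that are still gaining platelets, although that explanation remains unproven.

Repeat the experiment with uninterrupted whole blood perfusion over 0.2 mg/mL fibrillar collagen. Stain hirudinated blood directly with 1 µM DiOC6 and 2 µg/mL Hoechst, and run it within three hours of collection. For width w, height h and shear γ of 100 s⁻¹, Q = γwh²/6 gives 40 µL/min. Load 1.2 mL plus dead volume, and image the final twenty minutes of a thirty-minute run.

Redraw thrombus boundaries as they expand, and distinguish crawling from rolling. Report speed, step angles to the flow and distance to the nearest boundary. Most healthy donors should show upstream bias and shorter distances than an equal number of randomly started tracks matched in length and speed.

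Retain the buffer protocol as a negative control. Evidence on how much it slows cells is thin, so determine that locally.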